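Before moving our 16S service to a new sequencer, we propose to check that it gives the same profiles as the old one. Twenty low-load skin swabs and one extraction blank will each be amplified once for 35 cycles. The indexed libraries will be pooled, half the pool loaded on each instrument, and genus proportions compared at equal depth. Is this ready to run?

Review: Scant template and a solitary control would ordinarily concern me. Contaminants at about one copy per PCR fall into reactions haphazardly, so some will appear in these swabs without appearing in the blank. A survey of skin could mistake them for inhabitants.

That lottery, however, is over once the PCRs are set up, and it can only create differences between separate reactions. Both instruments here receive the same finished pool. Any amplified contaminant goes to both, and tests their agreement as well as a skin organism does. Since the proposal makes no claim about where a genus came from, it can go ahead as written.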